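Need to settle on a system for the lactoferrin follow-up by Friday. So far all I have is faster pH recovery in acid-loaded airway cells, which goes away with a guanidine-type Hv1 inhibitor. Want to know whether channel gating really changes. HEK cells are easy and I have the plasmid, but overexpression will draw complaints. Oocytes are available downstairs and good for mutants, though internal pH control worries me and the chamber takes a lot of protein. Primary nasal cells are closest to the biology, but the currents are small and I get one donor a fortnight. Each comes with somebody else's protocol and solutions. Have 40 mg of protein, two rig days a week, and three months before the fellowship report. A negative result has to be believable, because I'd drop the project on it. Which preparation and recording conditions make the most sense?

I'd use whole-cell recording in HEK cells with a chelator-free bath, keeping nasal cells for confirmation. Only HEK gives you both the numbers and pH control for a believable negative. Oocytes are better saved for later mutants.

1. Use 100 mM MES at pH 6.5 inside and 100 mM HEPES at 7.4 outside, in NMDG methanesulfonate with 2 mM magnesium. Omit bath EGTA and EDTA, which in HEK cells can shift activation negative enough to hide an activator.
2. Keep currents below about 1 nA, and measure midpoint, kinetics and reversal before, during and after application. A reversal shift warns that pH has changed.
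3. Apply your effective airway concentration and a higher one, using the same lot exchanged into bath solution. At 1 mg/mL and 0.5 mL per application, 30 cells cost 15 mg.
4. Pilot plain bath, lactoferrin, 1 mM EGTA and both at matched pH. Losing a response in EGTA fits either zinc removal or saturated gating, so follow up with the weakly zinc-binding H140A mutant and a binding assay.
5. Collect 10 to 12 cells per condition, with interleaved vehicle controls, 75 µM albumin as a positive control, and a half-unit bath pH change, which should shift gating about 20 mV. Define a negative beforehand, such as a confidence interval within 5 mV of zero.

Allow six weeks, then test three donors, booking them now. Before dropping the project, try perforated patch, which preserves signalling, and a bath with 1 µM zinc. If those are negative too, stop, since faster pH recovery and a guanidine inhibitor alone don't establish a gating effect.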